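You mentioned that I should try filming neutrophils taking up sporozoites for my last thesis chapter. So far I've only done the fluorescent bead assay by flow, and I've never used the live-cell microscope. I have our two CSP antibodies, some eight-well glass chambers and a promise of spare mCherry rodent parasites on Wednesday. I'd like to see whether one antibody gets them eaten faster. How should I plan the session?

Treat Wednesday as a pilot to find the dose. Potent CSP antibodies can drive sporozoite uptake at a few ng/mL, where beads show nothing. Bead doses could saturate uptake, hiding any difference, and kill parasites directly.

Book microscope training beforehand, practicing with neutrophils and your beads. Check that the parasites carry the CSP your antibodies recognize, since falciparum antibodies generally need a transgenic line.

Run both antibodies at 125, 5 and 0.2 ng/mL, a top-dose isotype control and no antibody, in duplicate. Settle about 50,000 fresh neutrophils per well in phenol red-free medium at 37°C. Keep sporozoites on ice, then opsonize about 50,000 per well for 25 minutes at 37°C. Fix the count and volume, since antibody can be depleted. Add them and spin gently if you have a chamber carrier.

Film brightfield and mCherry at 20x every 20 seconds for 30 minutes, using low light and imaging the antibodies side by side. Score the fraction eaten and time from contact to engulfment.

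The best dose is uncertain, so shift lower if uptake is uniformly high, or higher if it's still rising, checking viability. If parasites are scarce, drop the duplicates. Claiming one is faster will take about three independent preparations at a nonsaturating dose.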